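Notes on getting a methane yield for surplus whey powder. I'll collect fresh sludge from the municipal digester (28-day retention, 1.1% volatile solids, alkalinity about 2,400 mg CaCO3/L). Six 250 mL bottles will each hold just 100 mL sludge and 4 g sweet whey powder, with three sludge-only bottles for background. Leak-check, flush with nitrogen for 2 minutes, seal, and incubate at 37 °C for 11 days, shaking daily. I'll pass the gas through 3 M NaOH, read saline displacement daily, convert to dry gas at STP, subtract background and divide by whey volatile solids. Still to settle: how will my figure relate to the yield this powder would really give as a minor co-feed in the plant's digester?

I'll start with the load per bottle. Four grams of powder is roughly 3.6 g of volatile solids, against 1.1 g in the sludge. That is over three parts substrate to one of inoculum, whereas a yield assay normally uses half a part or less.

Can the buffer cope? Roughly 2.9 g of lactose could ferment to about 34 mmol of lactic acid, while 100 mL of sludge holds only 4.8 milliequivalents of alkalinity. Ammonia from whey protein adds a few more at best. Lactose ferments within hours to a day or two, but this sludge can probably clear only 1 to 3 mmol of acetate daily. I therefore expect the pH to fall to around 5 or below, stopping methanogenesis for the remaining days.

The readout could disguise this, because fermentation also produces hydrogen, which passes through NaOH and would be counted as methane. An early burst followed by a plateau could look like completed digestion.

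My figure will be far below the real co-feed yield, and much of it may not be methane. In the plant, a small continuous dose would be consumed without souring, giving roughly 320 to 400 mL of methane per gram of volatile solids. I should cut the powder to about 0.3 to 0.4 g per bottle, add about 3 g/L sodium bicarbonate to tests and blanks, check final pH and gas composition, and continue until net production levels off.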